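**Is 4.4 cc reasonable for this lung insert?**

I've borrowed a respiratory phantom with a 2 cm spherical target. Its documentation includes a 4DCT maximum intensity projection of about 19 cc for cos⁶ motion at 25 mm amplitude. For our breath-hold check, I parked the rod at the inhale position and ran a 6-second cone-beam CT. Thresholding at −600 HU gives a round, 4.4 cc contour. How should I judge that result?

Most people would first compare it with the sphere's geometric volume, and that is the right test here. A 2 cm diameter gives πd³/6 = 4.2 cc. Your 4.4 cc corresponds to a diameter only about 0.3 mm larger, which voxel size and thresholding can readily explain.

A compact contour would deserve suspicion if the target had been running that large cos⁶ trace during the scan. For this size, amplitudes of 15 mm or more leave most positions visible in very few projections. A fast scan then shows roughly 1.2 times the static volume, near exhale, and hides most of the path.

Your rod was parked, however. Every projection saw the sphere in the same place, so there was no path to lose. The documented 19 cc describes a moving target and does not apply.

Finish the check normally. Inspect the outline in your standard lung window, register on the phantom body and confirm that the center lies at the programmed inhale position. Accept the result if position and volume meet your local tolerances.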